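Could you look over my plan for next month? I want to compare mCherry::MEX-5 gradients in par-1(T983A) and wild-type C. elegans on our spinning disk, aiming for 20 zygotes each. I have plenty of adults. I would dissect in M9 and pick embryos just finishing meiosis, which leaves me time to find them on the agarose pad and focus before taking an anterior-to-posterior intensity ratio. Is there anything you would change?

I'd rethink that comfortable wait on the slide. A pad and coverslip compress the egg, and T983A embryos held that way can give variable answers. One suspicion is that they dislike being squashed while they polarize, but I wouldn't put much money on it over early dissection, time in buffer or imaging stress. I also can't tell you which way your ratio would move, and treating wild type identically doesn't guarantee that the error cancels.

Spend your first sessions checking. For each genotype, make four groups: mounted before migration on pads, before migration with spacers, during migration on pads, and during migration with spacers. The spacers must be thicker than the embryo. Take your ratio at pronuclear meeting in all of them, and compare both the averages and the scatter. A change seen only on pads points toward pressure. A change in young embryos on both mounts points toward handling or time out of the mother.

If the early groups differ, my first try would be to let the eggs polarize inside the worm, which spares them both early pressure and early handling. Dissect in M9, mount on 2% agarose and work at 20°C. The moment the coverslip is down, stage in transmitted light. Keep a zygote only if its maternal pronucleus is already heading toward the paternal one, or it is further along but not past meeting. Be strict here, because both pronuclei appear before migration starts. Drop young or doubtful embryos instead of waiting for them, and make that call for both genotypes before you see any mCherry.

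Expect the mutant gradient to remain shallower than wild type. It weakens again in mitosis, so don't top up your 20 with older embryos.

Run the four groups first, then mount everything late if early embryos differ, and move to spacers if pads affect even the late ones.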